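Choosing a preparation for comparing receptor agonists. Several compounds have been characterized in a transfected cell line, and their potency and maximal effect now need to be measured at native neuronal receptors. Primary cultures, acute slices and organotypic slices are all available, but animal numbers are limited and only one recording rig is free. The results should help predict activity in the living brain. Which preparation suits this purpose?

Acute slices are the best choice, ideally from animals of the age you want to predict. They retain native receptor density and coupling, which strongly influence agonist potency and maximal effect, and both can drift in culture.

1. Choose a region with a robust response and use field recordings if the receptor allows, since they remain stable for hours. Otherwise, patch one defined cell type.
2. Cut 300 to 400 µm slices, record at about 32 °C, and apply five or six cumulative concentrations around the cell line EC50, letting each plateau. Use separate applications if the receptor desensitizes.
3. Normalize to a full reference agonist in the same preparation, and confirm specificity with a selective antagonist.
4. Spread compounds across slices from each animal, aiming for five or six animals per compound. With one rig, expect roughly three or four curves daily.

Primary cultures are better for rapidly desensitizing receptors, which need fast solution exchange, or for trimming a long list by calcium imaging where the receptor permits. Organotypic slices suit prolonged exposure, or very tight animal limits, because one pup supplies several recording days, but confirm the leading compounds in acute tissue.

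Lipophilic compounds equilibrate slowly in slices and can look falsely weak, so establish the time to plateau first. If even the reference agonist does little, the slice's own transmitter may already be activating the receptors. Check whether the antagonist alone shifts the baseline, and if so, retest after suppressing that transmitter's production or removing it enzymatically. For predictions in vivo, compare slice potency with unbound brain concentration.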